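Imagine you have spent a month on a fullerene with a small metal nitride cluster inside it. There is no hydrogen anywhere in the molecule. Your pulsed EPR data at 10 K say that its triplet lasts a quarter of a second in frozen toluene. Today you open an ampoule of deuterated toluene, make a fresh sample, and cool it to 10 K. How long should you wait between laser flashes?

That quarter of a second should catch your eye, because it means a decay rate of only four per second. The solvent can supply part of that, however hydrogen-free your molecule is. Suppose deuteration takes away one per second. Four becomes three, and your triplet lives a third longer, so your old wait is too short. Budget for 350 milliseconds and wait five lifetimes, nearly two seconds, to get below one percent survival. We have few data on this effect, so scan the delay, fit the slow tail, and let your new lifetime set the pace.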